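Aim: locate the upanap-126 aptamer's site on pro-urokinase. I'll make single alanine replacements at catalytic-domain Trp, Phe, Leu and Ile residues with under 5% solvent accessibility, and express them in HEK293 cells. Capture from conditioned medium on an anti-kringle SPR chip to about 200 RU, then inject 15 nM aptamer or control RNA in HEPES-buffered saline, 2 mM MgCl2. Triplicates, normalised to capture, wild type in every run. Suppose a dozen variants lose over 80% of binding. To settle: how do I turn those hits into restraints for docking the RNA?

Alanine scanning identifies contacts when removing a side chain takes away something the partner touches while leaving the protein's structure intact. Trp, Phe, Leu and Ile residues with under 5% accessibility are core packing residues. RNA can barely reach them, and replacing them with alanine leaves cavities that commonly cost a few kcal/mol, enough to distort or unfold the domain.

Would my controls expose that? The kringle folds independently, so the chip can capture 200 RU of protein with a damaged catalytic domain. Normalising corrects only for amount, and control RNA reports only nonspecific binding. Secretion removes some badly folded protein but doesn't guarantee a native surface. A dozen large losses are therefore most readily explained by structural disruption, which may act far from the aptamer's site.

I should not turn these hits into docking restraints. They would pull the RNA towards buried atoms and give a misleading pose.

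Instead, I'll scan exposed residues, especially Arg, Lys, His and surface aromatics, since these commonly contact RNA. Each variant that loses binding needs a check of its catalytic domain, using conformation-sensitive antibodies to separate epitopes or peptide-substrate activity after plasmin activation. Well-folded variants whose positions cluster on one face can then supply ambiguous interaction restraints, with those residues set as active and their exposed neighbours as passive. Hydrogen-deuterium exchange on the wild-type complex would give an independent check of that patch.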